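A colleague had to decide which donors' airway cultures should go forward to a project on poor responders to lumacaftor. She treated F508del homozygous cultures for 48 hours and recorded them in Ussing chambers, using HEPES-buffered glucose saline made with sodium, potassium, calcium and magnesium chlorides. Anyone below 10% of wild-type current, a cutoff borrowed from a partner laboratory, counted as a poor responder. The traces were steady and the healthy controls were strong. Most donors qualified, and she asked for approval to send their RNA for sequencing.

The sequencing should wait, because the donors were classified in a bath without phosphate. Under that condition, lumacaftor-treated airway cells can lose more than half of their CFTR current while wild-type cells keep theirs. A culture reading 6% might therefore clear the cutoff in a phosphate-containing bath. Strong controls, steady traces and full inhibitor block cannot rule this out, and phosphate in the culture medium does not prevent it.

She should rebuild the list as follows.

1. Obtain the partner laboratory's recipe, since its cutoff transfers only to comparable recording conditions.
2. Prepare both baths with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, taking out 4.9 mM KCl to balance potassium. Add calcium from a separate stock, bring the mixture to pH 7.4 at 37°C, and inspect it for cloudiness.
3. Retain apical sodium, without which phosphate gives no enhancement. Use amiloride against sodium channel current and sodium gluconate for any chloride gradient.
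4. Record fresh lumacaftor, vehicle and wild-type inserts with identical solutions and stimulation, ending with CFTRinh-172.
5. From the inhibitor-sensitive currents, calculate 100 × I(lumacaftor)/I(wild-type) for each donor and list the vehicle result next to it.
6. Include sister inserts without phosphate, matched for potassium, chloride and pH. I(with)/I(without) should exceed one after correction and remain close to one in wild-type. This check matters because the evidence is narrow and the best phosphate concentration is unknown.
7. Select donors for sequencing from the new measurements.

She should not multiply the old values by a fixed factor, because the size of the effect may differ with her cells and stimulation protocol. Those values can stay in the record, labeled as phosphate-free and probably low. The revised categories will describe cultures only, as the clinical relevance of the phosphate effect is unestablished.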